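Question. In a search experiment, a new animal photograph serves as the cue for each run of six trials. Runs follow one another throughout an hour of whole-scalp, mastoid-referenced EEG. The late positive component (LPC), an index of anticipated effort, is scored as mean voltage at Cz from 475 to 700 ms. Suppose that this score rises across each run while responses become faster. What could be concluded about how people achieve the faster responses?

Model answer. Fatigue over the hour is an unlikely explanation, since early and late positions in a run both occur throughout the session.

The weaker link is that the measure gets its name from where and when it is sampled. Nothing in that definition shows that the wave is positive, and a signal returning towards zero from below yields the same difference score as one growing above it.

Here the cues are photographs, which can evoke a frontocentral negative slow wave in the interval where simple shapes evoke an LPC. Why they differ is unknown, and the evidence is still narrow, but this negativity shrinks with repetition and would produce just such a rise. The tempting conclusion, that people gain speed by trying harder, could thus rest on a component that is actually getting smaller.

As it stands, we could conclude only that voltage rises while performance improves. To name the component, average all repetitions together, view Fz, Cz and Pz individually, and map the window. A centroparietal positivity would support an LPC, and a sustained frontocentral negativity a slow wave. The map matters because polarity depends on the reference. Then measure the N2 (200–250 ms, Cz) and N400 (350–450 ms) on their own. If the late wave is negative, report that it diminishes with repetition, and if it also shares the N400's map and repetition pattern, add that it may reflect lingering familiarity effects.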